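A hasty reader might decide that opening vinculin has nothing to do with its forming droplets with talin, since a familiar activating mutant makes none. But two contacts clasp this adhesion protein shut, and the mutant loosens only one. Disrupt both, and droplets appear.

Aphid weights invite a similar error. On plants with defective antiviral silencing, aphids grow poorly whether or not the infecting virus carries a certain gene. With it they appear to be poisoned, and without it they are put off feeding. In both examples, a real change leaves the endpoint untouched.

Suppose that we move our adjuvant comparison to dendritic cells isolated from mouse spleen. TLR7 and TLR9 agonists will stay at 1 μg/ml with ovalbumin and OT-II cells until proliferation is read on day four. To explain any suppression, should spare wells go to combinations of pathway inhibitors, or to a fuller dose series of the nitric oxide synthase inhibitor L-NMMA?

A dose series still attacks just one route, and may stay flat while another holds the outcome in place. With GM-CSF marrow dendritic cells, nitric oxide and prostaglandin E2 are the two clasps on proliferation. If splenic cells behave alike, which needs testing, L-NMMA alone would wrongly exclude nitric oxide. Unlike the aphids' two afflictions, these operate simultaneously, so they must be blocked together. Choose the combinations.

1. At setup, add solvent, 40 μM L-NMMA, 10 μM indomethacin to inhibit cyclooxygenase, or both.
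2. Normalise to antigen alone in each arm. Overlapping suppression should show as a much larger rescue with both drugs.
3. Measure nitrite and prostaglandin E2 on days three to four, and adjust doses if rescue is incomplete.
4. Report uninhibited results too. With marrow-derived cells, and just two agonists, lower suppression and mediator levels track expansion in animals better than rescued proliferation does.
5. Confirm the ranking in immunised mice around day eleven.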